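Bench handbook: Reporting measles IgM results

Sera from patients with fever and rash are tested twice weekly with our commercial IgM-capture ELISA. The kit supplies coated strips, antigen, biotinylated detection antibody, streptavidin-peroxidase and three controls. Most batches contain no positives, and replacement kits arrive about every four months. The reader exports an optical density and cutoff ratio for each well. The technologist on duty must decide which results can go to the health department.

1. **Report negatives only when our independently confirmed measles IgM serum reads positive in the same run.** Otherwise, reject the run, whatever the kit controls show. Some manufacturers use biotinylated IgM for positive and cutoff controls. It attaches directly to the well and to streptavidin, so a plate with useless antigen or detection antibody can look valid while missing every case.

2. **Use a weak, reproducible positive, and always add a known negative serum.** A strong positive may stay above the cutoff after the assay has begun missing weaker patients. The negative reveals background.

3. **Record what the kit controls are made of.** When uncertain, test them with and without antigen and detection antibody. Color that survives the omission shows they bypass those reagents. Nobody knows how widespread this design is. Specific IgM serum controls exercise all the reagents, but can still pass in an insensitive kit.

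4. **Qualify each new kit or lot before patient use.** Run 8 to 10 characterized sera, from negative through weak to strong, preferably beside the current lot. Compare twofold dilution endpoints to find subtler losses. This panel is too small to estimate sensitivity.

5. **Log our positive serum's optical density and cutoff ratio by run and lot.** Draw limits at the mean plus or minus three standard deviations of repeated good runs, so that drift becomes visible.

6. **Hold negatives from any plate lacking proof that all reagents worked.** Retest with known positives, use another validated assay, or refer the sera. Calculate no positivity rate meanwhile, because a failed plate looks just like a week without measles.

7. **Trace failures by substituting one reagent at a time from a working lot.** The substitution that restores our positive identifies the fault. Never report from mixed kits. Inform the manufacturer, retest affected patients and revalidate after component changes.

8. **Interpret results with the clinical history.** These steps cannot catch blood drawn before IgM appears or cross-reacting antibodies.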